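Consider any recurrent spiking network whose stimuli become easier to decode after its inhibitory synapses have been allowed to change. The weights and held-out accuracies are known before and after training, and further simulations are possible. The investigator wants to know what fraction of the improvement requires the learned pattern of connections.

Training changes both overall inhibition and its allocation among cells. Shuffling misallocates it, which can wreck activity, so the resulting loss overstates what structure contributes.

Isolate the overall change instead. Let g be the ratio of mean inhibitory to excitatory charge per spike. Since g scales with inhibitory weight, multiplying inhibition by g_trained/g_initial in a fresh draw from the initial distribution matches balance without learning. Freeze it, confirm comparable firing under identical inputs, and refit the readout. The unexplained fraction of the accuracy gain is then (trained − matched)/(trained − initial), which can approach zero.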